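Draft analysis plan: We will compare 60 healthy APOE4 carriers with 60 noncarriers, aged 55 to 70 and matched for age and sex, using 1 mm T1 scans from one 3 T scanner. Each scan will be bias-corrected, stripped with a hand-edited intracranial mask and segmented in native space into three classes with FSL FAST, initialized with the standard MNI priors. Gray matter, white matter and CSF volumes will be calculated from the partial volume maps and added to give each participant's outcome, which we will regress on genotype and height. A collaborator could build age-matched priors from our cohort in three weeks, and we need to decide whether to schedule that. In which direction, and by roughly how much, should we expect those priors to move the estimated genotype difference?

My first thought is that MNI priors come from younger brains, so they could mislabel tissue around the enlarged ventricles and sulci of people aged 55 to 70. If carriers have more atrophy, that error could differ by genotype. But the outcome here is gray matter plus white matter plus CSF, so I need to see whether relabeling can reach the sum.

FAST receives only the voxels inside the hand-edited mask. For each one, it has three classes available and assigns fractions that add to one. A voxel beside a ventricle might go from 60% gray matter and 40% CSF to the reverse under new priors, but it contributes one cubic millimeter either way. Adding the three maps therefore returns the volume of the mask. The outcome is intracranial volume, fixed before the priors are consulted.

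Could anything let the priors change which voxels count? Registration brings the priors to the scan, while the volumes stay in native space, so there is no template scaling. Thresholding the maps could discard some volume, but the plan sums partial volumes. Dura and vessels inside the mask have no fourth class to escape into. A different bias field estimate would only redistribute the fractions again. Hand editing could introduce error, even error related to genotype, but the same masks would feed both analyses. With the same outcomes, genotypes and heights, the regression must return the same coefficient and standard error.

This also tells me what the comparison means. Tissue lost to atrophy is replaced by CSF, so the sum measures head size and is essentially blind to neurodegeneration. The plan should call it intracranial volume, and would need a different outcome if atrophy is the intended question.

I expect the age-matched priors to move the genotype difference by zero, in neither direction, apart from rounding. I am as sure of that as I am that the pipeline runs as described, and I would not schedule the three weeks.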